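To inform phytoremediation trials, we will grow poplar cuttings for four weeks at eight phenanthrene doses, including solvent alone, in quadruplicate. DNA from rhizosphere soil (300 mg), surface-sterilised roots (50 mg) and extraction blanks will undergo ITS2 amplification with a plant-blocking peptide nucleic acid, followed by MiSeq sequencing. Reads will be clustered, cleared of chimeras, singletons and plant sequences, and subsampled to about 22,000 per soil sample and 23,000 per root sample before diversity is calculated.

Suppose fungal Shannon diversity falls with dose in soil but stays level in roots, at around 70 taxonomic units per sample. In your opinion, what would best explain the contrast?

ITS2 sequencing estimates the relative abundance of fungal taxa, and Shannon diversity summarises how many there are and how evenly the reads are shared among them. The index depends mostly on common and moderately common taxa. Here it describes two quite different habitats: rhizosphere soil, which is directly exposed to phenanthrene, and the root interior, which admits only a subset of soil fungi.

A flat result in roots raises the question of whether subsampling left too few reads to reveal a difference. That would require a substantial part of the community to go unsampled. With 23,000 reads and about 70 units, however, there are roughly 330 reads per unit on average, and a taxon making up just 0.05% of the amplicons would be expected about 11 times. Anything rare enough to be missed contributes almost nothing to Shannon diversity. Nearly the same depth also revealed a decline in soil, which is usually richer and harder to sample fully. Sequencing depth therefore does not explain the contrast.

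The best explanation is that the root interior is a host-selected, comparatively sheltered habitat. In soil, increasing phenanthrene probably suppresses sensitive fungi and favours those that tolerate or metabolise it, reducing evenness and perhaps richness. Because phenanthrene is hydrophobic, much of it sorbs to organic matter and outer root tissues, so fungi deeper inside probably experience a weaker dose gradient. They also receive carbon from the plant, and their diversity is already limited by which species can colonise living poplar tissue.

For the trials, this would mean that rhizosphere fungal diversity is sensitive to phenanthrene, while root fungal diversity is maintained across these doses over four weeks. Since equal diversity can accompany different membership, the same abundance table will show which root taxa persist or increase at high doses and are worth pursuing.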